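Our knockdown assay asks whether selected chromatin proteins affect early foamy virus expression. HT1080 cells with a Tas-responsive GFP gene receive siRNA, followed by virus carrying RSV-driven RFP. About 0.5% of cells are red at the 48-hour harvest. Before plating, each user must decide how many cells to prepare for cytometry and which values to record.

People commonly plate enough for half the red cells to turn green, which can leave them fivefold short. RSV-driven RFP also marks silent or defective genomes, so expect nearer a tenth.

1. Pilot each knockdown at low multiplicity, because that estimate is not well established across settings. Record the red fraction f and its green share p.
2. Collect k/(f × p) cells per condition, since k double positives give relative error sqrt((1 − p)/k). For about 10% error, k = 100 requires 200,000 cells at f = 0.005 and p = 0.1.
3. Record titer and share. Internal promoter repression mainly changes share here, whereas Tas-linked RFP would register it in titer.
4. Verify the indicator with constitutive, linked RFP and Tas from an unrelated vector, remembering that this may oversupply Tas.
5. Count colonies from a single-cycle vector with constitutive drug resistance, including an integrase inhibitor control, to detect altered integration.
6. Add that inhibitor at 24 hours, because unchanged 48-hour results argue against spread.
7. Reserve "latent" for cells you can reactivate, because defective genomes look identical.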